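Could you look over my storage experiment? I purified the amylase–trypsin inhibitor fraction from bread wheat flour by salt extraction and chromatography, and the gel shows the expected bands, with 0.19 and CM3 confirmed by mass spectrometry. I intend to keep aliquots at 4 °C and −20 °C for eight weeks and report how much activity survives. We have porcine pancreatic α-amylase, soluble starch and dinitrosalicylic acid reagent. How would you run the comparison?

Your amylase assay is the right choice. The target needs rethinking when an inhibitor is made as a single recombinant subunit, because CM3 from human cells and 0.19, CM1 and CM3 from Pichia can leave both amylase and trypsin uninhibited. For human-cell CM3, α-glucosidase is the better-supported starting point. Your fraction came from flour, so it contains the native inhibitors and you can proceed as usual.

Choose an amylase concentration and reaction time that give linear release of reducing sugar. Preincubate the enzyme with a dilution series of fresh fraction, add starch, stop with dinitrosalicylic acid reagent, heat and read at 540 nm. Include a matched-buffer control and a no-enzyme blank for every dilution, since any sugars carried over from flour will add colour.

Calculate inhibition as 1 − (blank-corrected rate with inhibitor / blank-corrected control rate), and fit the fresh IC50 now. At eight weeks, repeat with the same enzyme activity, starch concentration and timing. For each temperature, the percentage surviving is 100 × IC50(fresh) / IC50(stored).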